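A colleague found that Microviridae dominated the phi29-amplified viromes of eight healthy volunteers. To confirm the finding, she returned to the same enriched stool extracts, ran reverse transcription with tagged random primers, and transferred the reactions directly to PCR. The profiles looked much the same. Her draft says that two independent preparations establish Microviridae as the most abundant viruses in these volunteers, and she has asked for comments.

The claim does not follow, because both preparations may favor single-stranded DNA. Her second route recovers it even without a dedicated second-strand reaction, plausibly because reverse transcriptase copies the open template and surviving tagged primer finishes the job in PCR. Similar profiles were to be expected whether or not the dominance is real. She should describe it as a share of amplified reads. Experience elsewhere is mixed, so she should check her own extracts using libraries that accept single-stranded DNA without preamplification. Standard double-stranded ligation libraries would undercount these phages.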